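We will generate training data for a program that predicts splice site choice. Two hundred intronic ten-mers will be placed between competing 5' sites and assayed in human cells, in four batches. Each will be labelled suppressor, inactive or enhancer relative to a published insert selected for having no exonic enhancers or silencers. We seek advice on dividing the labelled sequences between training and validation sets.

Before discussing the split, I note that all the labels inherit their meaning from a single comparator. If it already moves the outcome as the test items do, their effects are understated together. Studies of induced detachment have this difficulty when controls watch a nature film alone in a dim room, since that also leaves people feeling detached.

Here, a reference that favours the distal site would get true suppressors labelled inactive and inert sequences labelled enhancers. No division of the data would expose this, because the validation set would share the error.

The applicants should settle the baseline first. Selection against exonic motifs leaves room for an intronic element that suppresses the intron-proximal site, and sequences resembling that reference in the assay may be equally suppressive. They should check controls, with their junctions, against whole families of conserved intronic motifs. Because unrecognised activity also occurs, each batch should include six to nine unrelated, length-matched controls in triplicate. Any showing a motif and the expected shift should be openly reclassified. Labels should be assigned against the mean of those retained, and only then divided for training.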